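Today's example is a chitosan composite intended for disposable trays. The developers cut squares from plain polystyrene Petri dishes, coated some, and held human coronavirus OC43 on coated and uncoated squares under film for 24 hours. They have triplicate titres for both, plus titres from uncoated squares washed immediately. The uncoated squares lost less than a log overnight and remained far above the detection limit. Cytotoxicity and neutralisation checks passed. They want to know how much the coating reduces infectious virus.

Before subtracting, ask what the reference surface did to the virus. Some metals remove several logs during a long wet exposure, and a good coating can look useless beside them. That calls for an extra control on inert plastic, and possibly a drying test. Here, though, the reference is already dish plastic, and the virus survived well on it. Extra dishes would tell us the same thing again, so we use the ordinary ISO 21702 comparison.

First, convert each titre to infectious units per square centimetre. Multiply the concentration in the wash by the wash volume, and divide by the area under the film.

Second, take the log₁₀ of each value and average within each group. Call the immediate recovery U₀, the incubated uncoated mean U, and the coated mean C.

Third, complete the usual validity checks. Compare the starting recovery, its spread between replicates, and the recovery from incubated controls with the standard's requirements. We already know that the wash does not harm the cells and that neutralisation works.

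Fourth, calculate the reduction as R = U − C. Both groups spent the same time in the incubator, so natural decay cancels. One log means 90 percent less recoverable virus, and two logs means 99 percent less. If the coated squares yielded nothing detectable, use the detection limit for C and report R as a lower bound.

Finally, state R with its variability, naming the virus, substrate and exposure. Describe it as a reduction in recoverable infectious virus, since a coating can retain particles as well as inactivate them.

If R is large, the developers can credit their coating. If it is near zero, the coating did little under these conditions, and they should report exactly that.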